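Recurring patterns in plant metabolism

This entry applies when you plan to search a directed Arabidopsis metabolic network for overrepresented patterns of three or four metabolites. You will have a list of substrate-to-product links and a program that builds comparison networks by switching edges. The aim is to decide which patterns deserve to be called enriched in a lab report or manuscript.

Randomize four times and test two statistics.

1. Give each degree-preserving run of 10,000 networks its own seed. Runs can disagree widely in a bacterial transcription factor network, and only comparing them shows whether yours do.
2. Test both count and concentration (count divided by all connected subgraphs of equal size). In a bacterial metabolic network, they give considerably different p-values for some subgraphs.
3. Compare histograms and verdicts between runs, since one output hides any disagreement.
4. Enter each pattern in your report with two labeled p-value ranges, one per statistic, covering all four runs.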